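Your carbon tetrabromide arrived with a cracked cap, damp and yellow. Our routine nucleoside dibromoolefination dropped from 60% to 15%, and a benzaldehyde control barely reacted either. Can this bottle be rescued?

Probably, but if a new bottle can arrive within days, claim a replacement for the damaged one and use that. Wet carbon tetrabromide is the likeliest explanation, because water destroys the phosphonium intermediates and ylide, and the failed benzaldehyde control points away from your nucleoside. The yellow color is probably a trace of bromine.

To rescue it, work in the hood and dissolve it in dichloromethane. Wash with dilute sodium bisulfite until colorless, then with bicarbonate and brine. Dry over magnesium sulfate, filter through a short silica plug and evaporate with little heat. Dry it only briefly under vacuum, since it sublimes. You want colorless crystals melting near 90 °C; if they fall short, sublime them under vacuum with gentle warming. Store them cold, dark and tightly capped.

Repeat the benzaldehyde control with two equivalents of carbon tetrabromide and four of triphenylphosphine in dry dichloromethane at 0 °C. The premix should turn yellow to orange, and the aldehyde should be gone within about an hour.

If that still fails, check the phosphine for oxide by phosphorus NMR (about 29 ppm, against −5 ppm for the phosphine) and use freshly dried solvent. Hold back your nucleoside aldehyde until the control works.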